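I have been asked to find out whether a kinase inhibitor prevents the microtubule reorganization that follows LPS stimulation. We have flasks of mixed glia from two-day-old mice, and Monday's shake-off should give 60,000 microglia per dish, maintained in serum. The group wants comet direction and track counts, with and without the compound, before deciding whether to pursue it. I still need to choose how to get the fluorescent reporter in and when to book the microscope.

A rushed answer could credit the inhibitor with blocking a response that the cells had already lost. If I assumed AAV needed a week, I would be imaging well beyond the four days I should allow after plating.

That wait is avoidable, because ordinary single-stranded AAV-DJ expresses in this preparation within two days. I will order it with CBh driving a plus-tip peptide fused to eGFP. On Monday I plate on collagen IV-coated glass in DMEM, 10% FBS and 10 ng/mL CSF-1. On Tuesday I add 5 × 10^4 genomes per cell, or 3 × 10^9 per dish. Dividing by a titer of 2 × 10^12/mL gives 1.5 µL.

On Thursday I film the dim, evenly labeled cells. Vehicle controls should show more outward growth about an hour after 5 µg/mL LPS, with track counts peaking around four hours.

Not every lab gets this working, so first I will confirm trackable comets across threefold dose steps. I also need qPCR showing that virus alone leaves Il1b, Nos2 and Ptgs2 quiet while LPS raises them.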